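A strong or lengthy treatment can injure cells in ways that resemble its intended action. Fly researchers silence smell neurons by switching on a toxin gene, but the toxin also damages axons, especially in young adults. Altered nerve structure may then be blamed on silence. How much exposure is tolerable depends on the recipient.

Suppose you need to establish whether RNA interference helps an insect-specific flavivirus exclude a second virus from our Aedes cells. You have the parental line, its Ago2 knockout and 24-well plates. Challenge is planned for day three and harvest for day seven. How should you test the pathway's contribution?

Comparing these lines would impose one long exposure on unequally protected cells, so injury could pose as an effect. The knockout resembles the young fly: a virus its parent tolerates can damage it severely. The resulting fall in challenger titre, probably due to dying cells, could hide lost exclusion and make Ago2 seem dispensable. Infection has no simple dial like toxin induction, so proceed as follows.

1. Use parental cells as the main model, comparing first viruses with and without sequence shared with the challenger.
2. Before including the knockout, follow both lines with the first virus alone through day seven, by microscopy and MTT against their own mocks.
3. Match densities at challenge, but never accept that, or agreeing challenge-only titres, as evidence of health.
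4. Draw no conclusion about Ago2, including "not required", unless viability is comparable.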